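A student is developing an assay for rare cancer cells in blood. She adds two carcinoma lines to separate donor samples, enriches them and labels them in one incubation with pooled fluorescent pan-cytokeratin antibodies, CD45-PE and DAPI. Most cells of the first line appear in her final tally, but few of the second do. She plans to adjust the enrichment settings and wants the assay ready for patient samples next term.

**What should she check before changing the enrichment?**

She should count cells before staining to learn whether they were actually lost. The second line may simply contain little cytokeratin. Direct conjugates can leave around 90% of such cells undetected, because broad isoform recognition does not guarantee a visible signal.

**How should she stain them?**

She should use unlabelled mouse IgG1 clones CK3-6H5, AE1 and AE3, initially at 5 µg/mL, for 30 minutes. Three washes precede 20 minutes with 10 µg/mL Alexa Fluor 488 anti-mouse IgG1, CD45-PE and DAPI, followed by three more washes. Multiple secondaries on each primary lift faint cells above background. Her CD45 antibody must belong to another subclass, as IgG2a clone 5B1 does. An IgG1 clone or a general anti-mouse secondary would make leukocytes glow in the cytokeratin channel.

**How much improvement can she expect?**

She might detect half to three quarters of weak expressers, though cytokeratin-negative cells stay invisible. That estimate rests on limited evidence, so she should run both stains on matched aliquots and compare 100 × detected / spiked.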